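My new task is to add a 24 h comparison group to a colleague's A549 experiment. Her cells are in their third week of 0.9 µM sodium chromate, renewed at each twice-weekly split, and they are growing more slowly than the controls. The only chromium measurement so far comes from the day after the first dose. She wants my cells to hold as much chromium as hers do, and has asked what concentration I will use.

Slow growth and repeated dosing tempt me to go higher. Yet such cultures can settle near a third of their first-day chromium, so I won't extrapolate. I'll measure hers in two successive weeks at the same density, medium volume and time after feeding. After subtracting untreated background, my estimate is 0.9 µM × her plateau / her first-day burden, perhaps 0.3 µM. That fraction is thinly supported, so I'll test doses on either side at her harvest density, interpolate, and confirm the match in sister flasks at the end.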